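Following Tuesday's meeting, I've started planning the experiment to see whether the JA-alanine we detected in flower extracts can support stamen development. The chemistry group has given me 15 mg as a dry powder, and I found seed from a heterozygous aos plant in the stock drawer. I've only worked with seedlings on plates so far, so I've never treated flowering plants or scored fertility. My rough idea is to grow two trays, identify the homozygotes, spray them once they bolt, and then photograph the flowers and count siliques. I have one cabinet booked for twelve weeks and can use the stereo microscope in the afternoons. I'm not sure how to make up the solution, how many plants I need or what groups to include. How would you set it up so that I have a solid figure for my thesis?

I'd first establish that your application method lets JA-Ile rescue aos. Even this active hormone can fail when sprayed or dipped, probably because conjugates enter closed buds poorly, and then a JA-alanine negative tells you nothing. Use a pipette, because spraying would also waste your 15 mg.

1. Sow about 200 seeds to get roughly 50 homozygotes, which may need more than two trays, plus the matching wild type. Stratify for three days and grow at 22 °C with 16 hours of light. Genotype at two to three weeks, and expect flowers at five to six.
2. Randomise 10 to 12 aos plants each to mock, JA-alanine and JA-Ile, and include mock-treated wild type. Give six spares 440 µM MeJA to confirm they can be rescued, outside your cabinet because its vapour can rescue neighbours. Neither MeJA nor JA replaces JA-Ile.
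3. Dissolve 5 mg JA-alanine in 355 µL ethanol for a 50 mM stock, assuming the free acid, and store at −20 °C. Dilute freshly to 0.5 mM in 0.05% Tween 20, as for JA-Ile. Match the Tween and 1% ethanol in every group.
4. Pilot JA-Ile against mock on the earliest mutants, applying 20 µL to each main bud cluster every morning for ten days. Surface drops may well fail, so also try inside gently opened buds, though that is unproven. Once JA-Ile rescues reproducibly, treat all groups that way. Tie thread above the last open flower on day one, since older flowers won't be rescued, and keep wild type from touching the mutants.
5. Photograph newly opened flowers early in your afternoon slot, with a sepal and petal removed and a scale bar. Score anther opening and stamen length relative to the pistil.
6. About two weeks after the last dose, score the percentage of treated flowers giving seeded siliques, blind to treatment. Each plant is one replicate.

For the figure, show flowers and siliques above plots with one point per plant. Sow a second batch two weeks after the first as an independent repeat, adding 0.1 and 1 mM doses. If JA-Ile never rescues, consider COI1 binding assays with several JAZ proteins instead.

Ask the chemists to check for free JA contamination. Plants may also cleave JA-alanine to JA and make JA-Ile, so rescue would show that it supports stamen development without proving it is the active signal. If available, include aos gh3.10 jar1, which makes no detectable JA-Ile.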